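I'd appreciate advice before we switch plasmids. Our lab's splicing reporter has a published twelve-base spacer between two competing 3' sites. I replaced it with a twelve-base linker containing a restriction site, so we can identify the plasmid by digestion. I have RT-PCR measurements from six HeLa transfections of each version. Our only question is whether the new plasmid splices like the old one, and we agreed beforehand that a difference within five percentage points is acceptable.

A direct comparison of the two plasmids will settle this.

Matching a published spacer misleads people when they conclude that their insert is inactive. The spacer may itself suppress the intron-proximal site through an intronic motif, so a claim of inactivity needs a panel of screened, unrelated controls. You are asking only whether the replacement preserves the old behavior. The old plasmid is therefore the correct standard, whatever its spacer does.

Convert the product signals to molar amounts and compute distal / (distal + proximal) for every transfection. Take the new mean minus the old mean, and calculate a 90% confidence interval for that difference. If the whole interval lies within five percentage points of zero, you have shown equivalence at the 5% level and can switch. If it crosses either limit, the result is inconclusive and calls for a larger experiment. If it lies wholly outside the limits, try another linker.

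Record a passing linker as equivalent to the old spacer in this reporter in HeLa cells.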